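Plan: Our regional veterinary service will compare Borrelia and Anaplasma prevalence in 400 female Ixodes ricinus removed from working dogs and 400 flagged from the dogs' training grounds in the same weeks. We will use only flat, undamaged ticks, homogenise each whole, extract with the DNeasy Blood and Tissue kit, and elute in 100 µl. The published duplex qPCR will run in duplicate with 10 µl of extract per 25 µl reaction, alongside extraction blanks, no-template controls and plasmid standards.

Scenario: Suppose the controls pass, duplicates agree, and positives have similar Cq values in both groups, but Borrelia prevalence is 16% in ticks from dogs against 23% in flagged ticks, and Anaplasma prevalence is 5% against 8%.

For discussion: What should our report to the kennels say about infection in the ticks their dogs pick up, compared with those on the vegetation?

Our counts would be 64 against 92 for Borrelia and 20 against 32 for Anaplasma. The first gap is fairly hard to put down to chance, while the second could easily be chance. Still, both organisms fall by about a third, which makes us wonder about something affecting detection of both.

Dog antibodies or complement could kill spirochaetes in an attached tick, but their DNA should largely persist over so short a feed, and this would not readily explain Anaplasma. Season, sex and stage are matched. The dogs may collect ticks away from the flagged ground, although that would be a real difference in what they pick up.

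The extract deserves more thought, because it makes up 40% of each reaction and brings along whatever survives the column. Using flat ticks largely rules out a heavy blood load, but they can still carry skin, early meal contents and material from the coat that flagged ticks lack. At that volume, modest carryover could suppress both targets, although results differ between labs on whether extracts of flat ticks from hosts inhibit qPCR. Our blanks and plasmid standards contain no tick material, so they would pass regardless, and duplicates from an inhibited extract would fail together.

Similar Cq values argue against substantial inhibition across the whole dog group. They say less about a subset of extracts failing outright, or weak positives slipping below detection, because we only see a Cq for the ticks that amplified. We think a real difference is quite plausible, since inhibition would have to hide nearly a third of infections to explain it all, but nothing in the plan shows that our negatives could have amplified.

We should therefore hold the comparison until we have spiked the negative extracts from both groups with a small amount of target and run them at the same 10 µl, repurifying and retesting any that show delay or failure. If the gap survives, we can report that Borrelia DNA was less common in flat females from dogs, by about seven percentage points, and that the Anaplasma difference is uncertain. Either way, we can tell the kennels that their dogs pick up infected ticks, with at least roughly one in six carrying Borrelia DNA, so tick control remains warranted.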